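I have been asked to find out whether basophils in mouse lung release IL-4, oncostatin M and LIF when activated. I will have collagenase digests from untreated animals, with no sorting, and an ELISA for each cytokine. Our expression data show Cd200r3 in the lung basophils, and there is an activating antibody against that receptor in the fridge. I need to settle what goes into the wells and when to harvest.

The transcript makes anti-CD200R3 (Ba13) tempting, but at 1 µg/mL it can leave all three cytokines at baseline in lung digests, so I could mistake responsive cells for inactive ones. I will stimulate with anti-FcεRIα (MAR-1) at 1 µg/mL, which induces all three without priming, even in naive lung. I will harvest at 3 hours, since background is lower then and the LIF rise is gone by 24 hours. Results differ between laboratories, so my first plate will check both antibodies against their isotypes, with IL-4 as the sign of activation.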